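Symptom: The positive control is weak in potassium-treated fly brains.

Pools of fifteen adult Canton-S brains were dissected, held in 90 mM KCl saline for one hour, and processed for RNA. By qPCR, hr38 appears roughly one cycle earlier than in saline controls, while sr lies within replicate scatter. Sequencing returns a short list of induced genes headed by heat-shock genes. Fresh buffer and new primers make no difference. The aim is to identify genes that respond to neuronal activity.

Extend the KCl incubation to 90 minutes and lyse immediately afterward. The familiar one-hour harvest works for optogenetic and thermogenetic stimulation, but the transcript response to KCl lags, for unknown reasons. Weak markers and a stress-heavy list are expected at an hour even when depolarization has worked. Because the cycle shift equals log2(fold change), the usual two- to threefold rise in hr38 gives only one to one and a half cycles. Another half hour should bring larger changes and roughly two to three times as many induced genes.

For the repeat, keep the brains in 85–90 mM KCl throughout, with NaCl lowered to hold osmolarity constant. Prepare one control at dissection and another after 90 minutes in normal saline. Without the second, incubation stress will be credited to potassium.

Support for this timing is thin, and the peak could fall later. With spare brains, test 60, 90 and 120 minutes, and adopt the first time that gives clear hr38 induction without a preponderance of stress genes. Verify new candidates using a different stimulus.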